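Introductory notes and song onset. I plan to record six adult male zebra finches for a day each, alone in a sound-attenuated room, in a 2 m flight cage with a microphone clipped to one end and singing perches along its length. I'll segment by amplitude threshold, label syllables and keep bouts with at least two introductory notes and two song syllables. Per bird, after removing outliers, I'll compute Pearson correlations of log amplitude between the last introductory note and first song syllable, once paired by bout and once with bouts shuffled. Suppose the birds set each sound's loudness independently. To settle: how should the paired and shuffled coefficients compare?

Let's follow the bird. He lands near the microphone, gives his introductory notes and starts his song a fraction of a second later, with little time to move. Minutes later he sings from the far perch, perhaps facing away. We record two loud sounds in the first bout and two quiet ones in the second, even though he chose each loudness independently.

How big is that shared effect? Going from 0.2 m to 2 m costs roughly 20 dB, somewhat less with reflections. On our log scale, it adds the same offset to both sounds. The expected correlation is then approximately the position variance divided by the total variance. If we take rough standard deviations of 5 dB for position and 2 dB for his own output, we get 25/29, or about 0.86. Removing outliers won't help, because both perches give ordinary observations. Shuffling breaks the shared position along with any vocal link, so it cannot distinguish them.

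We should therefore expect clearly positive paired coefficients and shuffled coefficients near zero, despite independent control of loudness. Only a bird that keeps nearly the same position and orientation would give two values near zero. To test vocal coupling, we should use a bird-mounted microphone, or track him on video and both correlate and shuffle within matched positions and orientations.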